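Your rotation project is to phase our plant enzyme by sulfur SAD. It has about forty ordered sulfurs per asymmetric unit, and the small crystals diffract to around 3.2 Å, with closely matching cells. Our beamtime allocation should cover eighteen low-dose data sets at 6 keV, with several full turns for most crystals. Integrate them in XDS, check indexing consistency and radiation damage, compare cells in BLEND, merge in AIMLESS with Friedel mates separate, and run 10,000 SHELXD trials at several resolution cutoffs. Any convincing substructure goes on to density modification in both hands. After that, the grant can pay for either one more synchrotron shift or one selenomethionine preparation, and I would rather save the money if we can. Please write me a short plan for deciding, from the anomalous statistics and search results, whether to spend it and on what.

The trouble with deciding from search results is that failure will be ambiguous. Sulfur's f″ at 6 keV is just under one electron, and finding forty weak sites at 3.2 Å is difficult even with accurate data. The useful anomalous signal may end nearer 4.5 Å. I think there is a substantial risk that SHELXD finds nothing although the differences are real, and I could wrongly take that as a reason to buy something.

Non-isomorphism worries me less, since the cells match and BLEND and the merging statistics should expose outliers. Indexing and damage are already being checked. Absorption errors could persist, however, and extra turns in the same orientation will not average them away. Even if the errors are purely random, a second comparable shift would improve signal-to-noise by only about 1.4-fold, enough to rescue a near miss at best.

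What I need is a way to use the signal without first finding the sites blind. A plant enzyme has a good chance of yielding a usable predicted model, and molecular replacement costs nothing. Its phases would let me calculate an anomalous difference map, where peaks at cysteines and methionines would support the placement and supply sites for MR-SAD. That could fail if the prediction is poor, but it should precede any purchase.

Those anomalous peaks would still come from the same merged intensities as the failed search. Would a poor result describe the crystals, or just the way I combined them? Changing cutoffs cannot answer that, whereas merging the same observations another way can.

Limited experimental evidence suggests something that theory would not predict: a sulfur signal that looks absent after AIMLESS can become strong enough to solve after local scaling and anomalous weighting in phenix.scale_and_merge. Rerunning the statistics and search on that merge would show whether ours is such a case.

Unless the specified pipeline gives a traceable map, I will therefore give Phenix every consistently indexed, unmerged data set, including those with no apparent signal of their own, and repeat SHELXD. Molecular replacement on the better merge comes next. If either works, we keep the money. Only after both fail will I request a shift, if anomalous correlation is still climbing with added crystals, or selenomethionine, if it stays weak and the sequence has enough methionines.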